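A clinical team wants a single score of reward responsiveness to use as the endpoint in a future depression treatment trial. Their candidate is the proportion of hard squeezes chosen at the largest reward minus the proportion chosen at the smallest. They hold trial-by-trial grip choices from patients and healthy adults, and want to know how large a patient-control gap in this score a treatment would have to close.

The natural first move is to subtract the groups' average scores. Consider, though, how those averages arise.

Let a fraction p choose hard regardless of payment, while everyone else does so with probability f(r) at reward r. The observed mean is

m(r) = p + (1 − p)f(r).

The average score is therefore

m(high) − m(low) = (1 − p)[f(high) − f(low)].

Suppose p is 0.3 in patients and 0.1 in controls. An identical f(low) of 0.2 gives means of 0.44 and 0.28, so patients seem more eager. Their score also shrinks to 0.7/0.9 of the control score without any difference in f. At high reward, their larger p can offset a truly lower f. Normal random effects may capture this spike at 100% poorly.

Thus p and f need separate estimates. Identify always-hard choosers from individual plots and compare their group frequencies by Fisher's exact test. Having named a primary analysis, fit the same mixed logistic model including and excluding them. Report both sets of contrasts, with intervals, at each reward and for the score.

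Exclusion conditions on the outcome, so disagreement calls for reporting two gaps, one in p and one in f. Evidence for unequal p is inconsistent, so measure it before adopting the endpoint.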